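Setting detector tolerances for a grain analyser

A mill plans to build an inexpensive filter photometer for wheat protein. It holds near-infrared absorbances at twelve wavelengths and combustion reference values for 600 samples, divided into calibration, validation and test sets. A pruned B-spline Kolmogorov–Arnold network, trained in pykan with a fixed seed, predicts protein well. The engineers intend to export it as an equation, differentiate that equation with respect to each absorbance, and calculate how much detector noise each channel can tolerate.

The tolerances will come from the exported equation, whereas only the network has been checked. Export selects and fits an elementary function for every edge, which appears to amplify floating-point differences. The same seed can therefore yield different equations, and different detector specifications, while the network's score stays fixed. Individual wavelengths tend to convert less faithfully than latent scores. Establish the equation before differentiating it.

1. Send all calibration spectra through the pruned network just before export, since pykan uses its latest cached activations. Then refit the constants together for about 200 steps with no sparsity penalty. Failures remain possible.

2. Train about ten seeds. Rerun at least three, including the poorest and the intended choice, about six times each, in one process and in new ones. These repeats are essential because one seed's stability does not establish another's. Verify that the network reproduces, and store each equation immediately, as it may never recur.

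3. Tabulate validation accuracy for network and printed equation, term count, and fidelity, F = 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are equation and network predictions. Low F identifies a bad copy.

4. Count F below roughly 0.5 as failure. This limit has little evidence behind it and detects only collapse, so inspect protein errors too and measure the local failure rate.

5. Select the equation before opening the test set. Document its coefficients, seed and test score, with medians, ranges and failure counts given separately within and between seeds.

Also train with Chebyshev, power or Gaussian radial edges, which give a formula directly, though possibly a longer one. Cross-validate the basis, seed before initialising weights, and scale inputs to [−1, 1] by training ranges, clipping and flagging values outside.

Finally, differentiate the selected equation. For small, independent channel noise σᵢ, the resulting prediction variance is approximately Σ(∂e/∂xᵢ)²σᵢ².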